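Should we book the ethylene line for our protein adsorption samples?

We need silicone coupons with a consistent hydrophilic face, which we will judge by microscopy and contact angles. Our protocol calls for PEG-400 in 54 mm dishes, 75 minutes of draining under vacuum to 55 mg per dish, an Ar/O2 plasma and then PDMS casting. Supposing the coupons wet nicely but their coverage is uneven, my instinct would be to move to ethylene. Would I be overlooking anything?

Your instinct is sound. The one thing I would check first is the PEG layer, and your protocol already answers that. A 54 mm dish has about 22.9 cm² of floor, so 55 mg at 1.123 g/cm³ works out to roughly 21 μm. That is comfortably under the 30 μm limit, and you exceed the required hour of vacuum too.

My answer would differ for a quick pour-off that left more than about 50 μm, or around 130 mg in your dish. Those layers skin over incompletely and yield hydrophobic coupons, and draining is then the first thing to fix.

In your case, uneven coverage would point to the plasma. Ar/O2 leaves a wettable but patchy skin on properly drained PEG, while an ethylene plasma polymer covers more uniformly. Aim for about 200 nm, as stopping at 50 nm gives only middling wetting. Use 50 W argon for 10 minutes beforehand and 15 minutes afterward, and look for a continuous, dull finish before adding PDMS. Go ahead and book the line.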